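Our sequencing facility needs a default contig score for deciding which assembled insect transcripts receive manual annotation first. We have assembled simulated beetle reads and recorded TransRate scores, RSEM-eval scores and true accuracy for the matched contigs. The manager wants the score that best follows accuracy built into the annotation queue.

The choice follows from how scores arise. Contigs share reads, so a containing contig can capture those of an accurate shorter one, which then scores lowest. Each overall correlation thus combines redundancy handling with grading of supported contigs, and the first component can reverse the tools' order. Therefore, calculate both Spearman correlations over all matched contigs, and again omitting contigs at TransRate's minimum or with RSEM-eval impact at or below zero, checking these flags against read counts. Give the manager both comparisons. Agreement supports a default, while disagreement means the choice depends on how the queue should treat bottom-scored contigs.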